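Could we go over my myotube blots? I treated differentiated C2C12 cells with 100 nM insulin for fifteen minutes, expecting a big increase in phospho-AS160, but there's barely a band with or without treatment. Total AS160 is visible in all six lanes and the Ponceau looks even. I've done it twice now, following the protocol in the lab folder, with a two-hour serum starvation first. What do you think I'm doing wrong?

You may not be doing anything wrong. My first suspicion is the phospho-AS160 detection, since it can be a weak signal in C2C12 cells, but the quickest way to find out is to blot your existing lysates for phospho-Akt Ser473 and total Akt. That dose and time should give an obvious increase.

If Akt responds, concentrate on the AS160 blot. Check that the antibody recognises mouse and an insulin-responsive site, usually sold as Thr642. Use a fresh aliquot overnight at 4 °C in 5% BSA in TBST, load 40 to 50 µg, and probe an unstripped membrane with a sensitive substrate. Your total AS160 and Ponceau make a transfer problem unlikely.

If phospho-Akt is faint everywhere, suspect the lysis or the insulin. Check that the folder protocol includes serine/threonine phosphatase inhibitors, such as 50 mM sodium fluoride and 10 mM beta-glycerophosphate, because vanadate alone won't do. Rinse and lyse quickly on ice. Make fresh insulin too, dissolving powder in dilute HCl, as it dissolves poorly at neutral pH. Lysing one stimulated well directly in hot SDS sample buffer separates the two: if the signal returns, you were losing it in the prep.

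If phospho-Akt is already high without insulin, extend the starvation to four hours, after two washes, although high basal signalling alone wouldn't explain faint bands. Also check whether your differentiation medium contains insulin, which can desensitise the cells, and leave it out for the last day. Use well-fused myotubes at around days five to seven.

Next time, include a known positive, such as insulin-stimulated mouse muscle or 3T3-L1 adipocyte lysate. If that works and yours stay faint, immunoprecipitate AS160 from about 500 µg of lysate and blot for the phosphosite. C2C12 responses are often modest, so a reproducible doubling would be a respectable result.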